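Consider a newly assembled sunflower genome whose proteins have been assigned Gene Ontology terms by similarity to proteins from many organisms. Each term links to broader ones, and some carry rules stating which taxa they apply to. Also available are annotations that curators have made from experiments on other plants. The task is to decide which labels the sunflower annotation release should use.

Most people would first delete every prohibited term and its descendants. That assumes curation always respects ancestral restrictions. However, some broad terms were written for animals, and plant curators used fitting descendants anyway. Deletion therefore removes real biology.

Experiments establish which terms plants need, so collect those terms clade-wide. Annotations propagate upward, so add their ancestors. Either a restriction or an annotation can be mistaken, so settle conflicts individually and recompute. Finally, similarity to an animal protein may reflect a shared general function, so tentatively replace excluded predictions with the deepest allowed ancestor on each path.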